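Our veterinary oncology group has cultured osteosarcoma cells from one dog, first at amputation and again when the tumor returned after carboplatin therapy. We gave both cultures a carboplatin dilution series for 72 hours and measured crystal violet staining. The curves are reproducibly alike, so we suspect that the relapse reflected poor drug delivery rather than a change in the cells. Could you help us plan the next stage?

Before studying delivery, give the cells longer to show a difference. Crystal violet stains whatever remains attached, which may include lethally damaged cells that take several more days to disappear. The relapse culture could be many times more resistant and still give reproducibly similar early curves. I am extrapolating from limited evidence in human cells, so test it directly.

1. Find a seeding density at which both untreated cultures grow for five days after dosing.
2. Treat parallel plates for 72 and 120 hours on three separate occasions. Include weaker doses, because IC50s tend to drop, and fix a baseline plate at dosing.
3. Scale each culture to its own untreated signal at each harvest. Compute IC50(relapse)/IC50(original), with intervals based on each run's log ratio.
4. These cultures may divide at different speeds, so also compare GR = 2^[log(T/T0)/log(U/T0)] − 1, where T is treated, U is untreated and T0 is baseline staining.
5. Verify any late separation by washing out the drug and counting colonies.

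If the curves stay together, record no detectable difference through 120 hours. Delivery then becomes a more reasonable next question.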